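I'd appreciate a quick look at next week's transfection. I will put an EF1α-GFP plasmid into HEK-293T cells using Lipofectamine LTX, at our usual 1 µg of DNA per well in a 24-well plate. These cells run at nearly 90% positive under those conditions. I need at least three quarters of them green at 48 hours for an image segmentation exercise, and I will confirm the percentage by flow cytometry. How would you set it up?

Your usual recipe suits this job. The time to question a standard plasmid dose is when a line responds strongly to foreign DNA and leaves many cells negative. PC-3 cells behave that way with this reagent and type of construct, and they give more positives when the DNA is cut tenfold and the lipid is kept the same.

Your cells are already close to 90% positive. That leaves little room for improvement and comfortably clears your requirement, so a dose series would add work without changing your decision.

Seed at your normal density and reserve an untransfected well to define background fluorescence. Make a master mix that supplies 1 µg of plasmid and your customary volume of LTX per well, and add it with your normal handling. At 48 hours, take the images and harvest a matching well for cytometry. Gate on live single cells and set the GFP boundary from the untransfected sample.

Go ahead next week with 1 µg per well.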